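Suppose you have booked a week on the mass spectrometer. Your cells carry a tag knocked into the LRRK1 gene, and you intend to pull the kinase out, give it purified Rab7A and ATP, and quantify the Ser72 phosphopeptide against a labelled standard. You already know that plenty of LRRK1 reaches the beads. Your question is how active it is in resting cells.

Your crucial decision comes when you break the cells open. Reach for 1% Triton X-100, and you can collect plenty of kinase with little activity. No spectrometer corrects that. Use 0.3% CHAPS or 1% digitonin, wash without Triton, and expect something closer to recombinant performance. The evidence is still slim, so try matched dishes both ways and compare product per unit of kinase with a recombinant standard. And if you only want to blot Rab7A phosphorylated inside the cell? Then Triton is fine, and extracts about twice as much Rab7A. Let your readout pick your detergent.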